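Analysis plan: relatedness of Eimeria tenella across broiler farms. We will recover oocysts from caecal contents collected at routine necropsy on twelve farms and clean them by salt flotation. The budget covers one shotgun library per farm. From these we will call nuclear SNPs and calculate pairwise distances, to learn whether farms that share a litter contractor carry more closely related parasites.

The usual workflow extracts DNA after cleaning or sporulation, but such libraries can contain almost no parasite reads. Farms would then share too few callable sites for meaningful distances. Host and bacterial DNA probably survives cleaning and decays only slowly.

We will therefore hold cleaned oocysts, unfrozen and agitated, in 2% potassium dichromate at about 21°C until five weeks after collection. This can raise nuclear coverage by tens of times, mostly well after sporulation, with no meaningful penalty in organellar reads. We will then wash, bead-beat and extract.

Evidence for this timing is limited, and field isolates may differ. Weekly aliquots will be tested by qPCR, with a plateau in parasite nuclear copies per nanogram marking readiness.

A shallow pilot will supply each library's nuclear mapping fraction. Reads will be allocated using depth = reads × trimmed length × nuclear fraction ÷ 53 Mb. Before calculating distances, we will verify the achieved depth, classify unmapped reads and treat poorly covered sites as missing.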